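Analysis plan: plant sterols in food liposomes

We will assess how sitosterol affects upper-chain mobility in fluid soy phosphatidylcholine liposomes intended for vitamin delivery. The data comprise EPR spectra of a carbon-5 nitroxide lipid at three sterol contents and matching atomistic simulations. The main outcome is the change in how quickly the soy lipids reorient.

We will fit order and time separately for unlabelled lipids. In simulated fluid DPPC, cholesterol raises host order at nearly constant correlation time, so both the probe's roughly twofold slowdown and a fixed-diffusion cone model's speed-up mislead.

With u the normalised cross product of the sn-2 carbon-5 C–H bonds, we will fit ⟨P2(u(0)·u(t))⟩, through its plateau, to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². We will report order S and time wτ1 + (1 − w)τ2. Evidence across laboratories is mixed, so NMR relaxation should be used to check our mixtures.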